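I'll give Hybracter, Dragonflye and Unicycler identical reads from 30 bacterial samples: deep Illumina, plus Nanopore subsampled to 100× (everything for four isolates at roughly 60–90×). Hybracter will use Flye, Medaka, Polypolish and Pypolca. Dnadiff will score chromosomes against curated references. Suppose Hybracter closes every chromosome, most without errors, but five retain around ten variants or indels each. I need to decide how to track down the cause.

The obvious reading is that these are local errors, either missed or introduced by polishing, or present in the references. Could lower Nanopore depth explain them instead? That would require thin coverage, but Flye and Medaka gain little above 60×, deep Illumina reads correct most remaining errors, and at least one affected isolate must have the full 100×. So I'll take the dnadiff coordinates, check for clustering in repeats or homopolymers, and score the assembly after each stage to see where each difference appears. Read pileups and the other two assemblies will show whether the reference is at fault. The local explanation holds, and tracing those sites is the way forward.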